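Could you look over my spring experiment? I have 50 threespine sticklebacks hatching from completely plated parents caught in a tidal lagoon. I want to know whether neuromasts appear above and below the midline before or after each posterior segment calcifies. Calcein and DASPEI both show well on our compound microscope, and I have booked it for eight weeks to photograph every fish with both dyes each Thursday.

Keep the booking, but give each fish DASPEI only once. Repeat exposure is reported to make labelling unreliable, which could falsely place new neuromasts after calcification.

Set aside ten fish, housed singly from a week after hatching. On Thursdays, stain them in 0.2% calcein for 10 minutes, wash twice and image under light anaesthesia. They provide your plate histories and receive no DASPEI.

Use the remaining forty in batches of five, adjusting the dates to span hatching to full plating. Give each batch calcein on Tuesday and 0.025% DASPEI for 15 minutes on Thursday, then rinse, image and retire it.

Arrange those fish by plate number. For each segment, note any calcification and whether neuromasts are absent, confined to the midline or off it. Expect off-midline neuromasts mainly on plated segments, and report the order as inferred across fish.

Reports from other labs conflict, so your fish may tolerate restaining. Before attempting individual neuromast histories, compare restained fish with stage-matched, previously unstained siblings across all eight weeks.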